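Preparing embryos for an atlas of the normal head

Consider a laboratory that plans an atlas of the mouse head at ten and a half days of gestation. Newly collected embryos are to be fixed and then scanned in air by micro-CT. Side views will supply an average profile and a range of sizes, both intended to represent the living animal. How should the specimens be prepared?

These heads have no bone yet, and preparation can change both their size and their form. Formaldehyde followed by Bouin's can reduce linear dimensions by roughly one quarter. Formaldehyde with 1% glutaraldehyde can preserve size while leaving the head distorted after scanning, possibly from sagging or handling.

To limit distortion, use 4% formaldehyde and 5% glutaraldehyde in phosphate-buffered saline at 4°C overnight, followed by iothalamate meglumine for 1 hour at room temperature. Heads can still lose nearly a tenth of their linear size and deform slightly.

Laboratories obtain differing results, so the atlas needs its own calibration. Photograph six to ten embryos under liquid with a scale while fresh, after every fixation step and after the scan. Reposition and retake a few to estimate error. Judge each against its fresh image, treating size and shape separately.

Where the fraction of size retained is steady, try dividing by it first. This cannot correct a profile. If distortion rivals the features the atlas should show, try a supported mount and gentler handling, then repeat the measurements.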